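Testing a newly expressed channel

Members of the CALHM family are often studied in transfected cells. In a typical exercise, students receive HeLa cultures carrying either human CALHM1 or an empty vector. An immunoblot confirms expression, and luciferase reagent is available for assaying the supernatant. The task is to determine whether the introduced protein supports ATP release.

Use the standard brief removal of extracellular calcium. Expose both cultures to either calcium-containing or chelating buffer, assay the supernatants, and subtract the empty-vector increase from the increase in channel-expressing cells. Check LDH to exclude lysis.

This approach misleads when the target is CALHM6, which probably stays inside mammalian cells until recruited. That protein calls for three hours of macrophage stimulation with poly(I:C) and LPS in normal medium containing ARL 67156. Here the construct encodes CALHM1, which reaches the surface and opens when calcium falls, so the usual assay is appropriate.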